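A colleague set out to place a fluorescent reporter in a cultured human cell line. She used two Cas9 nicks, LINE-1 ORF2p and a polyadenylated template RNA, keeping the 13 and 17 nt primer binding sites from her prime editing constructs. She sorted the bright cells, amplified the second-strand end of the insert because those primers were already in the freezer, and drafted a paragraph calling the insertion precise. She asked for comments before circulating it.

The claim is premature, because she checked the end that usually goes well. The second-strand junction can exceed 95% indel-free reads while a 13 nt first-strand site (PBS1) leaves only about half clean. ORF2p favors poly(A) and extends mismatched primers, so the genomic flap apparently primes on the tail even with a perfect match available. Those cells still glow and survive the sort.

She should sequence each junction separately in independent experiments, dividing indel-free reads by all quality-passing reads for that junction. Gel cuts and analysis windows must retain insertions of tens of bases and deletions of 40–80 bp. Aligning common faulty alleles to the whole RNA will expose tail priming as added sequence from between PBS1 and the tail. Deletions get their own tally.

The most useful change is to rebuild with both sites near 30 nt. She can hope for roughly 80% clean PBS1 reads at a similar insertion rate, whereas 50 nt tends to cost efficiency. Support for these lengths is narrow, so she should remeasure both junctions and confirm the payload with long reads.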